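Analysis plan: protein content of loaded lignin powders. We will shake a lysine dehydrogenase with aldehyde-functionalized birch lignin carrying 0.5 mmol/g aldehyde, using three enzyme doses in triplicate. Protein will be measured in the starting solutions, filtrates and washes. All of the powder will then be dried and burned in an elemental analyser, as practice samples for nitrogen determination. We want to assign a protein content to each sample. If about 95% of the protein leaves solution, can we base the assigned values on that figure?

Yes. The primary outcome will be protein uptake, calculated by difference.

Uptake is misleading when loaded lignin is meant to serve as a catalyst. Lysine dehydrogenase binds almost completely to both sparsely and densely functionalized lignin, yet the sparse material gives far less activity. Catalyst preparations therefore call for dense aldehydes, a polyethyleneimine coating and an activity assay on the solid.

Our powders are destined for combustion. A protein molecule contributes the same nitrogen whether it is folded or unfolded, exposed or buried in a pore, covalently attached or merely adsorbed. Nothing that governs its activity enters the result.

For each sample, bound protein is the mass offered minus the mass found in the filtrate and washes. Dividing by the dry mass of the loaded powder gives the protein content in mg/g. We will report the mean and standard deviation at each dose.

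We will use the 0.5 mmol/g lignin as planned, uncoated, and assign the protein contents from this mass balance.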